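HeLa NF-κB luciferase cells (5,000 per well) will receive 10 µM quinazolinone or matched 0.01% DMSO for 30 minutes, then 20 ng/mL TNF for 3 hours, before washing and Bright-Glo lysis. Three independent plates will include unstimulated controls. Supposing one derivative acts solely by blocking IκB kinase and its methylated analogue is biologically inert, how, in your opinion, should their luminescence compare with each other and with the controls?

TNF activates IκB kinase, which marks IκB for degradation and frees NF-κB to drive luciferase transcription. Bright-Glo then reports the enzyme accumulated in the cells that remain after washing.

Dead or detached cells would also give less light, so could killing masquerade as inhibition? It would have to remove a large share of the cells within 3.5 hours. Off-target toxicity is excluded by the stated activities, and 0.01% DMSO is harmless and matched. Blocking NF-κB can sensitise HeLa cells to TNF-induced apoptosis, but substantial loss generally takes longer than this, and it would follow from the very inhibition that has already prevented luciferase induction. It would not change the comparison.

TNF plus DMSO should give a strong signal, typically several-fold or more above unstimulated wells. The methylated analogue should match that signal within plate-to-plate variation. The active derivative should read well below both, approaching the unstimulated baseline if 10 µM blocks the kinase fully and falling in between if inhibition is partial.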